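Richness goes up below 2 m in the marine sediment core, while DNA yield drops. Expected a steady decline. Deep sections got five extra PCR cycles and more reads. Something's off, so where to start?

My best bet is reagent contamination, which takes a larger share of the library as template falls, with the extra reads and cycles adding rare variants on top. Check read depth first, though, because it takes minutes. Rarefy all samples to the same count and plot richness and Shannon diversity down the core. If the rise disappears, it was mostly sequencing effort.

If it survives, list the ASVs found only below 2 m. Ralstonia, Bradyrhizobium, Cutibacterium and similar taxa point to reagents or handling, especially if they appear in blanks or increase as yield drops. Use decontam's prevalence method if you have several blanks amplified at the higher cycle number. Be wary of its frequency method here, because real deep residents also increase as yield falls.

If the extra ASVs are rare, near-identical relatives of abundant ones, suspect PCR errors. Recheck chimera removal and see whether clustering at 97% flattens the trend. If they are surface sediment or seawater organisms, look for leakage from neighbouring wells on the plate map, then for smearing along the liner. A section break at 2 m would favour a coring problem, which you can address by resampling the core's centre.

The rise could also be real. Typical subsurface groups such as Atribacteria, Dehalococcoidia and Bathyarchaeia would support that, particularly alongside a change in lithology or porewater sulfate. A step exactly where the protocol changed argues against it. Check even plausible ASVs against blanks amplified with the same primers, since archaea, including methanogens, can turn up there too, and contaminant lists mostly cover bacteria.

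Because depth and protocol are confounded, a small rerun is the deciding test. Amplify three shallow and three deep extracts in duplicate at both cycle numbers, with extraction and PCR blanks. Include the shallow extracts diluted to the deep concentrations. If those gain the same extra taxa, you have reproduced the artefact.

Should the deep samples resemble the blanks, re-extract from 5 to 10 g of sediment, concentrate the eluate, and run everything at one cycle number with depths randomized across batches.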